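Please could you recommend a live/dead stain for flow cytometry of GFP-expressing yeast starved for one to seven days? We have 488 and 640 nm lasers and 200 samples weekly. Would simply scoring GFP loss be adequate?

I'd use a far-red, amine-reactive fixable dye, such as LIVE/DEAD Fixable Far Red, on the 640 nm laser. It needs essentially no compensation against GFP and lets you batch samples. GFP loss alone isn't adequate, because live starved cells dim through acidification and degradation, while dead ones can stay green.

In 96-well plates, wash about a million cells in protein-free PBS, stain in 100 µl of a 1:1,000 dilution for 30 minutes in the dark, and wash again. Read directly, or fix in 2% formaldehyde for 15 minutes after checking that your GFP tolerates it. Titrate on a mixture of live and heat-killed cells (70 °C for ten minutes), and include unstained starved cells because autofluorescence changes with age.

If you always read samples immediately, propidium iodide at 1 to 2 µg/ml for five to ten minutes is cheaper and needs no wash. It is excited at 488 nm, so include a GFP-only compensation control.

Both dyes report membrane integrity, and starved cells can lose the ability to divide before they become permeable. Plate a known number on YPD on days one, four and seven of the first run to see how well staining tracks survival. Keep the scatter gate generous too, since dead cells shrink and are easily excluded.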